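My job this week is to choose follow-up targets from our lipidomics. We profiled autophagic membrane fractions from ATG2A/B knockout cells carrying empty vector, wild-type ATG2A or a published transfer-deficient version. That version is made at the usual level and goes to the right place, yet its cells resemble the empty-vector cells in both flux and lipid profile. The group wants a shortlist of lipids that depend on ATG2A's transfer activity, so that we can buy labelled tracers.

I can rank the differences easily, but calling them transfer-dependent assumes that the mutation removed only transfer. If it also weakened tethering, lost membrane contacts could stall autophagy and change these fractions. Our controls would miss that, because binding one membrane can be enough for normal localisation.

There is a report of poor tethering among such ATG2A mutants. It is brief, unquantified and limited to in vitro work, so I cannot tell whether it applies here.

Before we spend money, I will see whether anyone has tested our construct under comparable conditions. Otherwise, we should purify it alongside wild type and quantify fluorescent liposomes captured by bead-bound membranes, from zero protein up through a full titration. We should also assay transfer with the same vesicles and partners. That assay cannot stand alone, as fewer contacts would also mean less lipid moved.

If capture is normal and transfer is lost, I can propose candidates for transfer dependence. If capture is weak or we skip the test, I will label the shortlist "lipids altered by the ATG2A mutation" and explain that the responsible activity is unresolved.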